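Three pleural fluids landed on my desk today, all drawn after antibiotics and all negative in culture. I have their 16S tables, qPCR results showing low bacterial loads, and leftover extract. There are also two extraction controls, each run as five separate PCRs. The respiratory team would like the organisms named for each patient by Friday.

My instinct is to cross out whatever the controls contain and send the rest. But most contaminant species are so dilute, a copy per reaction at most, that pipetting them is a lottery. An oral bacterium could come from the kit, miss my controls and look perfectly convincing in pleural fluid.

So do my control replicates agree on a dominant contaminant? If they do, I'll remove clusters under 50 reads and list each control's top five. In each fluid, whichever of those is most abundant defines C. It has to be that patient's own value, since background takes a bigger share as load falls.

Suppose C is 3,000 reads. I'd accept species above 3,000 and leave out those below 600, however clean the controls look. From 600 to 3,000, I'd write "likely present" only for species in no control. I may lose some real, scarce organisms. The 20% factor comes from one laboratory, so I'll check where sporadic taxa proliferate in our control replicates.

Without a dependable C, I'll use the leftover extract for replicate PCRs and name only repeat finds that the controls don't explain.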